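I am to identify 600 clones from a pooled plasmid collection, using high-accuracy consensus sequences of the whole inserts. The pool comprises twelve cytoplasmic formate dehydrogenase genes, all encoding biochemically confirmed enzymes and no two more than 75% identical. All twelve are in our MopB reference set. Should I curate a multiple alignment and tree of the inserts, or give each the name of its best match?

Sequencing error is the obvious concern, but accurate consensus sequences won't blur genes that differ at a quarter of their positions.

What makes me hesitate is naming an enzyme from overall resemblance. That fails when the material includes relatives that have kept the fold and lost an essential residue, since the score hardly notices the loss. In genome surveys, the complex I subunit Nqo3/NuoG gets counted as formate dehydrogenase this way, even with Nqo3 among the references. There I would have to check every hit for the metal-ligating cysteine or selenocysteine.

But NuoG has to be among the queries to be miscounted. Mine are plasmid inserts drawn from twelve proven enzymes, each with its own reference, so a curated alignment would have no inactive family to separate. I'll assign the clones by best match and tabulate them.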